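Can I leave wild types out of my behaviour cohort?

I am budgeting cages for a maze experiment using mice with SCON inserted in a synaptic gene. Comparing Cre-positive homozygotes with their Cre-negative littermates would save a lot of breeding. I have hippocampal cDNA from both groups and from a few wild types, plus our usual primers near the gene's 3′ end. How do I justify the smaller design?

The natural first move is to run those primers and accept normal expression. However, they also count messages in which SCON's donor has jumped to the following exon, omitting the host exon's remainder. Where this happens, it can affect some messages before Cre and practically all afterwards.

Amplify across the boundary between that remainder and the following exon, then calculate 100 × 2^(−ΔΔCt) against wild type. A shortfall relative to your 3′ assay suggests partly impaired controls, so keep the wild types. Reports conflict and the frequency is unknown, so test your own line. Also verify that the omission causes a frameshift, choosing another site otherwise.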